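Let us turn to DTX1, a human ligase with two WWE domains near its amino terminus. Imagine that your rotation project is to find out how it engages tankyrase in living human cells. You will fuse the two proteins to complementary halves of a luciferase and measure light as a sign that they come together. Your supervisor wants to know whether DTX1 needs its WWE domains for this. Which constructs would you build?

Most of you would mutate both domains and read darkness as proof of necessity. But consider the relative DTX2. In HEK293T cells, its WWE point mutant binds tankyrase less and induces no modification, whereas the overexpressed WWE deletion binds and monoubiquitylates a tankyrase fragment. Relatives differ, so DTX1 needs its own test.

Compare wild type, mutant, deletion and empty vector at matched soluble levels. A dark deletion needs a folding check. A bright one shows that the remainder suffices here, without excluding WWE use normally. So build the construct lacking only those domains.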